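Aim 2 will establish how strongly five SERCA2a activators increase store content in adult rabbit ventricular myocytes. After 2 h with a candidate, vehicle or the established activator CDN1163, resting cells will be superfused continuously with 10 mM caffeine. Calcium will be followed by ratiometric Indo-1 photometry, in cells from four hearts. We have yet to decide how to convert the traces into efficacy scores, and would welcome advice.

Reviewer's comment: Uneven dye loading would be the customary objection, but the ratiometric measurement largely answers it.

My concern is that an "established" compound tends to become the definition of efficacy. Any unrelated influence it has on the measurement is then written into that definition, to the disadvantage of more specific agents.

CDN1163 appears to have such an influence in HL-1 cells. After 2 h it enlarges the caffeine peak, but also extends half-decay dose-dependently from about 3 s to 50 s, compared with 3–5 s for other activators. An action on Na⁺/Ca²⁺ exchange is suspected but unconfirmed. Should rabbit cells behave similarly, its area, and perhaps its peak, would overstate store content, and the five candidates would be undersold.

The authors should settle this with a pilot comparing vehicle and the highest CDN1163 dose over two to three minutes of caffeine. Efficacy should be defined as peak minus baseline, relative to vehicle cells from the same heart, with no score scaled to CDN1163. Every recording should also yield a half-decay time, plotted against dose alongside amplitude. Doses that slow decay markedly, provisionally beyond twice vehicle, should be reported as confounded and omitted from the efficacy estimates.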